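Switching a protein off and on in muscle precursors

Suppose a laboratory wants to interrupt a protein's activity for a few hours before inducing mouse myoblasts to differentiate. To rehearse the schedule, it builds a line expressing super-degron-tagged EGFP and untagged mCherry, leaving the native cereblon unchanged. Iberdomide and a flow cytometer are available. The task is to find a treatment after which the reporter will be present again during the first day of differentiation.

Use about 10 nM iberdomide as the starting point, and judge each dose by what happens after its removal. Although the weak activity of mouse cereblon invites heavier dosing, 10 nM already halves tagged EGFP in roughly half an hour. At 0.1–1 μM, loss is scarcely quicker, and the signal that reappears 3 h after washout sinks again by 6 h. Washing a second time does not cure this. Drug retention may be responsible, but that is unproven.

Expose cultures to 1, 3, 10 and 30 nM for 6 h, then rinse and refeed without drug. Provide equally rinsed vehicle controls and continuously exposed controls. Measure before exposure and at 0, 3, 6 and 24 h after refeeding. For mCherry-positive cells, subtract background from the EGFP geometric mean, divide by the mCherry geometric mean, and normalize to vehicle. The working dose is the lowest that depletes sufficiently and maintains its 3 h level at both later times.

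Plan on regaining around 70% of the starting signal. That expectation comes from other mouse cell types, so the myoblast titration must confirm it.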